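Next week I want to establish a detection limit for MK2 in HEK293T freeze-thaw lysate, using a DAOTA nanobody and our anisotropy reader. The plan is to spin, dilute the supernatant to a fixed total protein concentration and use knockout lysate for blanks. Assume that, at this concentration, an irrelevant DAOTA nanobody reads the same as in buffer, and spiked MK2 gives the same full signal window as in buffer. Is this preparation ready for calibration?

The case I'd worry about is a control probe reading higher in spun lysate than in buffer. That happens with HEK293T freeze-thaw lysate and DAOTA nanobodies, probably because soluble DNA and RNA remain. An incubation with nuclease for 1.5 hours at 37 °C before the spin then lowers the background, and a limit set without it would undersell the assay.

At my working concentration, though, the control probe matches buffer and the spike gives the full window. I have no excess background to remove and no lost response to recover. Digestion would just add time and leave my protein sitting warm.

So I'll spin as planned and make a dilution series of purified MK2 in knockout supernatant, with replicate blanks. I'll take the blank mean plus three standard deviations and convert that to a concentration on the standard curve. Samples, standards and blanks will all have the same lysate concentration and reading temperature, and the control probe will stay on each plate. I'm going ahead with the spin-only preparation.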